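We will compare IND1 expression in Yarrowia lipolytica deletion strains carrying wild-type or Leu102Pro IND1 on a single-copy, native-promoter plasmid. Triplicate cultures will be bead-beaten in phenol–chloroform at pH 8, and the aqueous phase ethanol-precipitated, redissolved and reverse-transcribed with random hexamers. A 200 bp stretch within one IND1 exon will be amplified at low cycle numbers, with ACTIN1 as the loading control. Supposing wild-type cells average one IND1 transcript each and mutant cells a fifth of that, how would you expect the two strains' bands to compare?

I need to work out what templates actually reach the PCR. Phenol leaves RNA selectively in the aqueous phase only when it is acidic. At pH 8, DNA stays there too, and ethanol precipitates both. There is no DNase step, and primers within one exon will give the same 200 bp product from the plasmid as from cDNA. Deleting the chromosomal gene doesn't help, because the plasmid supplies the target.

Would there be enough DNA to matter? For an abundant message I could ignore it, but here each cell has about one plasmid against one transcript or 0.2 of a transcript. The plasmid also offers two template strands, whereas each transcript yields at most about one cDNA strand. With equal recovery and perfect reverse transcription, I get roughly three strands for wild type and 2.2 for the mutant, putting the mutant at about 73% of wild type. If reverse transcription is a more realistic 30% efficient, that becomes roughly 90%.

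Low cycle numbers preserve the template ratio, but cannot distinguish DNA from cDNA. ACTIN1 will look reassuringly even and won't reveal the problem.

I therefore expect bands of nearly equal intensity, with the mutant perhaps slightly fainter, hiding the true fivefold difference and wrongly suggesting that Leu102Pro leaves the transcript level unchanged. I would treat the RNA with DNase, preferably after acid phenol extraction, and run controls without reverse transcriptase for both strains. As the protocol stands, those controls should be almost as bright as the samples. Once they are blank, the fivefold difference should show.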